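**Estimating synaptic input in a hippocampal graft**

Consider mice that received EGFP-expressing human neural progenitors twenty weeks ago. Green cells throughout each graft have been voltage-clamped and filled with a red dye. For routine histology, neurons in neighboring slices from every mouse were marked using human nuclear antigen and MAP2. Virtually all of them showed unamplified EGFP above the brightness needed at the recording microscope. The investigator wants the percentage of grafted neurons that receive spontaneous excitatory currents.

A sample of fluorescent cells can speak for a graft only if fluorescence gives access to its neurons. This condition sometimes fails because differentiating cells switch off the reporter, even when it sits at AAVS1. Should that loss accompany maturation, the best-connected neurons become invisible, and the recordings make the graft appear less developed than it is.

In this example the condition is met. Human neurons were identified by independent markers, in the same animals and at the age of recording, and virtually all were bright enough to target. The signal was also unamplified, so it reflects what the experimenter could see while patching. There is no appreciable hidden population, and the ordinary analysis applies.

1. Use the dye fills to confirm that the recorded cells are human neurons.
2. Apply the usual quality criteria, such as stable access resistance, without regard to whether a cell showed events.
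3. Examine the same length of recording from each cell, with one detection threshold and one definition of a positive cell.
4. Within each mouse, divide the number of neurons with excitatory currents by the number of accepted neurons, and multiply by 100.
5. Summarize these percentages with a confidence interval, treating the mouse as the experimental unit.
6. Report the result as an estimate for grafted neurons at twenty weeks, and mention the histology that supports this description.

Adjusting for unseen cells would change almost nothing. The graft-wide proportion can differ from the proportion among visible neurons by no more than the fraction that is invisible, which here is close to zero. A separate series of recordings from dark cells is therefore unnecessary.

The usual limit on interpretation remains. Spontaneous currents show that a neuron receives synapses, but they do not reveal whether the presynaptic cells belong to the mouse or to the graft.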